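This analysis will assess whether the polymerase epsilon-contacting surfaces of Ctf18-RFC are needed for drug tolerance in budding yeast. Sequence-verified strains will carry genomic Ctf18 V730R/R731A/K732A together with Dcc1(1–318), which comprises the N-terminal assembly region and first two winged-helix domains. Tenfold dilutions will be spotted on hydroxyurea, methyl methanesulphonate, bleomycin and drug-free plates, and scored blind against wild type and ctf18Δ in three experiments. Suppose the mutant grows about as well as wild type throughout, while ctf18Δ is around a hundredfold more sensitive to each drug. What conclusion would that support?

This result would support the conclusion that the polymerase epsilon-contacting surfaces altered in Ctf18 and Dcc1 are largely dispensable for tolerance of hydroxyurea, methyl methanesulphonate and bleomycin at the doses tested, although Ctf18 itself is needed.

The deletion strain shows that the plates can reveal loss of Ctf18 function. Its roughly hundredfold sensitivity corresponds to two dilution steps, so a mutant with a comparable defect would be obvious. The drug-free plates account for differences in inoculum and general growth, and blind scoring across three experiments makes a chance resemblance to wild type unlikely. Because both alterations are in the same strain, neither targeted surface can be compensating for the other.

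We considered whether the substitutions and truncation might also destabilise the clamp loader. That would matter if the mutant were sensitive, since a damaged complex could then be mistaken for a lost interaction. However, destabilisation would push growth towards that of ctf18Δ, and cannot plausibly explain growth like wild type. The mutant evidently retains enough functional complex to tolerate these drugs, so no stability measurement is needed to interpret the result.

We will therefore report the mutant as showing no detectable sensitivity at the resolution of tenfold spotting, and conclude that Ctf18-RFC can provide its major contribution to tolerance of all three drugs without these surfaces intact.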